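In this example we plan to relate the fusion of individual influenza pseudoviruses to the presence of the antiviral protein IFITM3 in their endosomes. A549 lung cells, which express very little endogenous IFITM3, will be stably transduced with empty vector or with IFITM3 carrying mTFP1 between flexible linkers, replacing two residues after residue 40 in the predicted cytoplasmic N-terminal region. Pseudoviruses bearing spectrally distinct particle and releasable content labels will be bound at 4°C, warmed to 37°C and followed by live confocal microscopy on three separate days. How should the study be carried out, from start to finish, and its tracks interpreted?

The tag deserves thought first, because mTFP1 is larger than IFITM3 and could disable it. To do so, it would probably have to disturb sorting or membrane activity. Your flexibly linked insertion lies between the sorting motif at residues 20–23 and the amphipathic helix at roughly 59–68, and spares the palmitoylated cysteines, so I expect activity to be retained. A separate risk is mistaking acid quenching or loss of focus for content release, which an acid-tolerant content label and a persisting particle signal largely remove.

Make the stable lines, check expression and endosomal localisation, and confirm restriction in a bulk fusion or single-round reporter assay, with untagged IFITM3 as a benchmark. Set channel separation using singly labelled samples. Bind particles sparsely at 4°C, wash, and define warming as time zero. Collect three-colour stacks every few seconds for roughly an hour, at low illumination, imaging both lines on each day. Bafilomycin provides a no-fusion control, and particles with an IFITM3-insensitive entry protein test specificity.

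Track initially double-labelled particles in three dimensions, scoring fusion as abrupt content loss while the particle label persists. Measure local background-corrected mTFP1 along each track, counting sustained co-movement as association. Record when association begins and whether it is present at fusion, treating lost tracks as censored. Compare fusion fractions and waiting times between lines, and compare associated and unassociated particles at matched times, since lingering particles have longer to meet IFITM3.

I expect less fusion in the IFITM3 line, with particles in IFITM3-rich endosomes retaining their content and the remaining fusion occurring mainly where little is detectable. That would support local restriction by a functional tagged protein. Interpret it across the population, because many particles never fuse even in control cells, and content retention alone cannot distinguish arrest before hemifusion from arrest after it.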